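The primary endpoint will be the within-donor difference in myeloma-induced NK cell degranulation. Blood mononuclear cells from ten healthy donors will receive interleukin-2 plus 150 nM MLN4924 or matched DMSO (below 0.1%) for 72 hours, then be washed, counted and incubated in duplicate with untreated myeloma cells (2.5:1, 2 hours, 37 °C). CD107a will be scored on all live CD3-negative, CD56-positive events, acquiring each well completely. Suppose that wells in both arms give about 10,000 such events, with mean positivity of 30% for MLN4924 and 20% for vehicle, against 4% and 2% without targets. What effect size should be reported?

Let's follow an NK cell through this. It spends three days in interleukin-2 with neddylation inhibited, gets washed and counted, then meets myeloma cells that have never seen the drug. If it degranulates during the next two hours, CD107a reaches its surface and we score it.

Could those three days kill enough cells to leave an unusually responsive remnant? To move from 18% to 26% induced responders by selection alone, we would need to lose roughly 30% of the NK cells, all of them nonresponders. We gate on live cells, acquire whole wells and recover about 10,000 in both arms. Counting before plating could conceal a loss shared by all mononuclear cells, so this isn't proof of equal survival. It does show that NK representation and the NK-to-target ratio are matched, and it gives no hint of such a large, selective loss.

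Is our cell still in the treated state after washing? Neddylation can start recovering, but changes in protein levels built up over three days should largely outlast a two-hour assay, and prior exposure is what we are testing.

Our treated cell is also slightly more likely to show CD107a without a target, so we subtract each arm's own background. That gives 30 − 4 = 26% for MLN4924 and 20 − 2 = 18% for vehicle.

We should report an increase of 8 percentage points in myeloma-induced degranulation, with a confidence interval from the ten paired donor differences after averaging duplicates.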